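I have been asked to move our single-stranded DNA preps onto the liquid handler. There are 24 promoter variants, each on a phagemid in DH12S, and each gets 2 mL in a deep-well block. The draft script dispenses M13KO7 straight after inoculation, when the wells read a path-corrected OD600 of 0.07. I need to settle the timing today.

I will delay the helper until the wells, already at their final volume, reach about 0.6. Yield follows how many cells are infected at the outset, so the draft would probably give several times less. Each well needs about 3 × 10⁹ pfu, or three per cell, and a large excess adds nothing. I will allow no later dilution, which can wipe out production. Since labs differ on this, I will first compare particle DNA on a gel from early, late and diluted wells, keeping helper per cell constant.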